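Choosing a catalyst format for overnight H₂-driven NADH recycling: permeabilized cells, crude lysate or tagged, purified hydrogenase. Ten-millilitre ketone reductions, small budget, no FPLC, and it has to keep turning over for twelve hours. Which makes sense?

Permeabilized cells make the most sense. They are cheap, often outlast the free enzyme and can be spun out for reuse. You need a hydrogenase that reduces NAD⁺ directly, and the usual choice is the oxygen-tolerant soluble enzyme of Cupriavidus necator, expressed by growth on fructose and glycerol minimal medium.

As a starting point, treat washed cells with 0.05 to 0.1% CTAB for ten minutes, then wash well. Check H₂-dependent NADH formation at 340 nm and adjust the treatment for the highest activity.

For 10 mL, try 10 to 20 mM ketone, 1 mM NAD⁺ and 5 to 10 units each of hydrogenase and an NADH-dependent ketoreductase. Use 50 mM Tris-HCl or potassium phosphate at pH 7.5 to 8 and 25 to 30°C. Keep sodium low, since it inhibits this hydrogenase, and limit DMSO to a few percent. Stir gently in a 50 mL septum flask, purged with nitrogen and then hydrogen, in a hood away from ignition sources. The reaction consumes only about 5 mL of H₂ at most, so a double balloon is ample.

Run a 1 mL trial first, sampling at 1, 4, 8 and 12 hours, and add more ketone late on to confirm that it is still turning over. Check the enantiomeric excess and include a control without ketoreductase, because the cells' own enzymes may make the wrong alcohol. If it stalls, split the mixture and add fresh NAD⁺, cells or reductase separately to see which has run out.

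Crude lysate is the fallback if permeabilization is erratic or access to the enzyme limits the rate, although proteolysis and cofactor breakdown may force a second dose. Purified enzyme earns its cost when side reactions spoil the selectivity. A Strep-tagged version needs only a gravity column, and immobilizing it can extend its life.

Grow one large batch and freeze single-use pellets at −80°C, since expression varies considerably between cultures.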